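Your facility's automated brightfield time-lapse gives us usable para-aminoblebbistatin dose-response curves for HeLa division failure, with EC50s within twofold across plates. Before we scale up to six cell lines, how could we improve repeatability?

Agreement within twofold is already reasonable for this assay, so I'd keep the method and concentrate on scoring and cell state. Score failures as a fraction of cells entering mitosis, ideally at least 100 per concentration, so that slower lines don't look resistant. Follow each for a fixed period, say three hours after anaphase, to catch late furrow regression.

Seed cells in log phase, from a narrow passage range, at a density that stays below about 70% confluence throughout. Resting plates for 20 minutes at room temperature evens out settling, and filling the outer wells with PBS limits evaporation.

Use single-use aliquots from one drug lot, make the dilution series in DMSO, and keep final DMSO identical, ideally 0.3% or less. Eight to ten twofold steps down from about 100 µM, in triplicate, is a sensible start. Keep the serum lot and the delay between dosing and imaging constant.

Include a HeLa curve on every plate and report each line's EC50 relative to it, averaging log values over three independent days. If HeLa shifts too, suspect dosing or the plate before the biology.

Before the full run, pilot each line to check that its curve reaches both plateaus and that the brightfield calls match manual scoring. For lines that clump, an endpoint binucleate count with nuclear and membrane stains is more dependable.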